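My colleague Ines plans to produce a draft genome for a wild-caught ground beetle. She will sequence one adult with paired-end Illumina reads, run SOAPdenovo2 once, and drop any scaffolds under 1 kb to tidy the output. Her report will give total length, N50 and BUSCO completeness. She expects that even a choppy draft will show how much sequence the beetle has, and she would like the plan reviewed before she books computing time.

The weak point is the assumption that a choppy draft holds the same sequence in smaller pieces. In the heterozygous nematode *Halicephalobus mephisto*, shattered SOAPdenovo2 and Platanus assemblies run about half again too long, mostly in fragments under 1 kb, while lacking real sequence. Removing those fragments leaves the assembly too short and throws away genes. N50 and BUSCO completeness show poor quality but not the inflation.

Whether beetles behave this way is unsettled, so Ines should start with a check:

1. Assemble with several settings, preferably including a second assembler.
2. Total each assembly at minimum lengths of 200 bp and 1 kb.
3. Map the reads to each 200 bp version with BWA-MEM, call SNPs with BCFtools, and divide heterozygous SNPs by assembly length.
4. Compare that rate with GenomeScope's heterozygosity estimate from the raw reads.

I would approve the plan with one rule added. If a draft shrinks sharply at 1 kb and falls well below the expected heterozygosity, she should reassemble with another setting or assembler instead of reporting its filtered length.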